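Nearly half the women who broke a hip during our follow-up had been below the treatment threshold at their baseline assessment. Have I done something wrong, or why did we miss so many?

Probably nothing is wrong, as this is a usual finding in fracture screening. Most women are below the threshold, so even at lower risk they contribute many fractures. For example, if 200 women above it have an 8% hip fracture risk and 800 below it have a 2% risk, each group produces 16 fractures. Hip fractures also depend heavily on falls, which baseline scores capture poorly.

Three checks will show whether there is more to it:

1. Compare observed with predicted hip fractures in everyone below the threshold, allowing for follow-up length and deaths. If they agree, the score is working. If there is a clear excess, look for missing risk factors entered as "no".
2. Look at the time from assessment to fracture. Late fractures may be in women who had since crossed the threshold, which argues for reassessment.
3. Check treatment above the threshold, since preventing fractures there raises the share occurring below it.

For the write-up, give sensitivity alongside specificity, the proportion flagged and the fracture rate in each group. If you want to catch more, test a lower threshold or a hip-specific one, such as the 3% ten-year risk used in the US, and show how many extra women would need treatment for each additional case identified.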